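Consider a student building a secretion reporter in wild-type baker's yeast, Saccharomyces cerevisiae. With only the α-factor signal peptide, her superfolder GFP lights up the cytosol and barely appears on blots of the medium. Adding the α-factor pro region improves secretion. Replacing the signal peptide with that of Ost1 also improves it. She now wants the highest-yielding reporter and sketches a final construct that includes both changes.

Two improvements need not add up when they repair the same defect. The α-factor signal acts after translation, and this GFP tends to remain in the cytosol behind it. The pro region rescues entry into the endoplasmic reticulum, while Ost1 achieves entry during translation. In the combination, the pro region still accelerates export through Erv29, but bulk flow probably suffices. For unresolved reasons, the hybrid also suffers more Vps10-dependent diversion to the vacuole, and so secretes less.

The student should therefore join mature GFP directly to Ost1, retaining signal peptidase cleavage and leaving out the pro region, Kex2 site and spacer. Because the mechanism rests on one reporter and results elsewhere are mixed, she should verify her choice against the hybrid. This means immunoblotting cells and medium from single-copy integrants at her working expression level and checking band size.

The choice depends on host and cargo. In Pichia pastoris, the hybrid secretes this GFP efficiently. Other proteins, including other fluorescent ones, call for a parallel test of Ost1 alone, the hybrid and the complete α-factor leader, scored for yield and processing.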